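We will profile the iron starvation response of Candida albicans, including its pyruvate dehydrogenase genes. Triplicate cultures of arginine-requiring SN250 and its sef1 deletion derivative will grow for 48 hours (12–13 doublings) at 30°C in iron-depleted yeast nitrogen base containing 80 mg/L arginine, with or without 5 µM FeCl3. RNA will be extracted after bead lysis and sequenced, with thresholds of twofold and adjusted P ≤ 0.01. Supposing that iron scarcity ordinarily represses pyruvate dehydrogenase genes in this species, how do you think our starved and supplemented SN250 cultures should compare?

The ingredient I would look at first is arginine, because SN250 cannot make it and running out would trigger its own starvation response. At a few percent of dry biomass, 80 mg/L supports roughly 2–3 g/L of cells, or an OD of several, and somewhat less if it is catabolised. Your 12–13 doublings represent a 4,000- to 8,000-fold expansion, so a starting OD of a few ten-thousandths finishes within that allowance. A much heavier inoculum could stall the supplemented cultures and narrow the contrast, but nothing you describe indicates that, and your harvest densities will show it.

Arginine, water and flask surfaces can also contribute iron. Even at an assumed 10 ppm contamination, the arginine would add only about 15 nM, against your 5 µM supplement. That supplement adds negligible acid or chloride and is far from toxic. With the usual metal-clean vessels, the two media should remain very different in iron supply.

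I also considered whether the strain or the long incubation could produce an unrepresentative response. SN250 retains the Sef1, Sfu1 and Hap43 iron regulatory circuit, and its arginine defect is supplemented and shared by both conditions. It would have to disable that regulation to change the answer, and there is no good reason to expect this. The extended growth usefully dilutes stored iron, so the cells become properly limited. Slower growth may contribute to the expression changes, but it is part of sustained iron scarcity and would probably reinforce the repression.

I expect your starved SN250 cultures to have lower pyruvate dehydrogenase transcripts, including PDA1, PDB1 and LAT1, than the supplemented cultures, although individual genes may fall short of your twofold cutoff. Iron acquisition genes such as RBT5 and SIT1 should rise, confirming starvation. The plan is suitable for that comparison, and the sef1 cultures will show how much of the response depends on Sef1.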